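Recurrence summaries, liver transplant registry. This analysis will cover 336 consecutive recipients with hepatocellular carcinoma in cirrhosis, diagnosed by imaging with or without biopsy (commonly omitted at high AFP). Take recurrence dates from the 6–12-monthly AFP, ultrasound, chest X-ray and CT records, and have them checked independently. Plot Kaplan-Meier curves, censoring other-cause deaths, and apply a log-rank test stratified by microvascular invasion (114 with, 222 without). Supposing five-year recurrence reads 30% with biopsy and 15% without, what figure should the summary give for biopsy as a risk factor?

Let's start with what we record: a tumour becoming visible on imaging or secreting enough AFP to prompt a search. That looks much the same whether the cells escaped through a needle or spread on their own, so we need to ask what we'd see if biopsy did nothing.

Could selection produce the gap? Patients with high AFP often skipped biopsy, and high AFP predicts more recurrence. Their recurrences are also easier to detect by AFP testing. With a harmless biopsy, this selection would make the unbiopsied group look worse. We see the reverse, so it is more likely to hide some excess than to create it.

We would need another imbalance favouring the unbiopsied group, and microvascular invasion is the obvious candidate. If we take rough recurrence rates of 40% with invasion and 10% without, about two thirds of biopsied patients would need to have it, against one sixth of the others. Nothing suggests so large a difference, and our stratified test addresses it.

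Censoring other-cause deaths also makes Kaplan-Meier percentages overstate the share who actually have a recurrence. If roughly 10–15% die before they would have recurred, our figures become about 26% and 13%. The ratio barely moves unless that mortality differs greatly between groups.

So we should report that biopsy was associated with about twice the five-year recurrence, 30% versus 15% by Kaplan-Meier, an unadjusted difference of 15 percentage points. Under proportional hazards, that corresponds to a hazard ratio of roughly 2.2, from ln(0.70)/ln(0.85). We give the stratified log-rank P value alongside it, and use a stratified Cox model if we want an adjusted hazard ratio and confidence interval. We describe it as an observational association, noting that the AFP selection probably works against it.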